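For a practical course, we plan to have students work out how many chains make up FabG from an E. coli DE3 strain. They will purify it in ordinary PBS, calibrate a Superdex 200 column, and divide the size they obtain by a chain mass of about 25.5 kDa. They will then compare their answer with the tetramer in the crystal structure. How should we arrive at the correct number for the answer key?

A size-exclusion column sorts particles by their access to its pores, so it never measures mass itself. The students' calculation is really n(apparent) = n(true) × f, where f is the ratio of apparent to true mass. Getting a whole number cannot show that f equals one. For unreduced DE3 FabG, f is about two thirds and the main species has six chains, so 6 × 2/3 = 4 reproduces the crystal's count.

To eliminate f, measure mass independently of elution. Use mass photometry near 100 nM and, because assemblies can shift on dilution, native mass spectrometry at several concentrations between 0.15 and 40 µM. Two, four and six chains correspond to 51, 102 and 153 kDa.

The count also depends on chemistry, since the hexamer needs a disulfide involving the strain-specific Cys167. Confirm that residue in the course plasmid, and run 10 µg on SDS-PAGE with and without β-mercaptoethanol. If reduction removes an upper band, also measure with DTT, which gives a dimer–tetramer equilibrium. Write the key from the measured masses, stating the redox conditions.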